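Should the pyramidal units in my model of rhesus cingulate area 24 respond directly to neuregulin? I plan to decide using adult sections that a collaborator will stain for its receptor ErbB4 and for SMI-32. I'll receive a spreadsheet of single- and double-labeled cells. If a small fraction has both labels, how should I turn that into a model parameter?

Find out what those cells are before you fit anything. In this area, SMI-32 marks the dendrites of some large multipolar ErbB4 neurons as well as pyramidal cells. Your fraction could therefore put a pathway on the wrong cell type. The multipolar cells are likely inhibitory, but could be atypical excitatory neurons or ones sectioned at an angle.

Ask your collaborator for two additions. One is confocal tracing of each double-labeled cell, seeking a pyramidal soma with a dominant apical dendrite. This is a practical check, with no demonstrated advantage over others. The second is ErbB4 staining alongside neurogranin, an independent principal-cell marker, on separate area 24 sections. Have them verify that the large cells remain visible, since switching ErbB4 antibodies can weaken the signal. Neurogranin also misses some principal neurons, so a negative cannot prove that your parameter is zero.

List conflicting evidence as unresolved, and don't transfer cells to the inhibitory pool without somatic GAD67. Base a direct pyramidal response on these data only if shape and neurogranin both back it.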